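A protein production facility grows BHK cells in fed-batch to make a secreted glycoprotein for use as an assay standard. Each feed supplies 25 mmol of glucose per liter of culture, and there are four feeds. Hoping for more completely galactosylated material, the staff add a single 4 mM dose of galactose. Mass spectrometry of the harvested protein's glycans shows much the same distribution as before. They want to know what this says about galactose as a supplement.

Start with what the measurement represents. Harvested protein accumulates over days, so its glycans reflect the sugar donors available throughout production. Cells make the donor UDP-galactose from glucose as well as from supplied galactose. It is therefore reasonable to compare the two supplies over the run.

With n feeds of glucose amount S and one bolus B, the precursor's share of fed sugar is B/(nS + B). Here it is 4/104, or under 4%. An unchanged profile at that share says little about larger shares, however precisely it is measured.

Reaching a share f by addition alone requires B = nSf/(1 − f). A half share would double the sugar load. If we instead hold total sugar constant, each feed must satisfy galactose + glucose = S and galactose/S = f. It follows that:

galactose = f × S

glucose = (1 − f) × S

A sugar that seems inactive as a bolus can work when fed this way, so retest as follows.

1. State the basis, which here is moles. Set f to 0, 0.10, 0.21, 0.42 and 0.83.
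2. Divide each amount by its stock concentration. At f = 0.42, one liter needs 10.5 mmol galactose and 14.5 mmol glucose, or 21 and 29 mL of 0.5 M stocks.
3. Give the mixture at all four feeds.
4. Follow glucose, viability and osmolality. A glucose top-up T changes the share to fS/(S + T), so respond to depletion by choosing a lower f.
5. Compare galactosylation with the f = 0 control, select the smallest useful fraction with acceptable yield, and confirm it under pH control in a bioreactor.

This arithmetic does not prove that the sugars compete, because replacement also changes dose and timing. The practice rests on CHO work and is not consistent across laboratories. Test it in these cells by adding cultures that receive f × S galactose with the full S of glucose on the same days. If they respond equally, withholding glucose was unnecessary.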